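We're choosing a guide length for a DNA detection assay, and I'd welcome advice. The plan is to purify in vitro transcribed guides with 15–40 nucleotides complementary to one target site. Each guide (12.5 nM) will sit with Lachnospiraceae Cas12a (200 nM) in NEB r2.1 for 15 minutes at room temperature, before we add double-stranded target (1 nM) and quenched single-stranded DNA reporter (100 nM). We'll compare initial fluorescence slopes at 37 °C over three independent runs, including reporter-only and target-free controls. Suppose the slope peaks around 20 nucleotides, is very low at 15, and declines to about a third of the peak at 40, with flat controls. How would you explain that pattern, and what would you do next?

Your slopes reflect both how many enzymes become activated and how quickly each cuts reporter, so I would first ask whether the longer guides simply load less completely. That would require a very large loss of binding. Cas12a is in 16-fold excess over guide, and it grips the repeat hairpin, which all your guides share, with roughly nanomolar affinity or better. Even at a dissociation constant of 20 nM, about 90% of the guide would be bound at equilibrium, and 15 minutes should be ample for assembly. You also have 12.5 times more guide than target, so even half loading would leave about six complexes per target molecule. Insufficient Cas12a is therefore an unlikely cause of a threefold drop, and I would keep your concentrations.

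The pattern fits how the enzyme works. Cas12a accommodates a guide–target duplex of about 20 base pairs, and pairing at the end farthest from the PAM drives the conformational change that opens the RuvC nuclease site. A 15-nucleotide spacer can bind target but triggers that change poorly. Beyond about 20 nucleotides, the extra RNA adds no useful pairing within the protein. It may instead fold back on the spacer or hinder activation and reporter access, although these slopes cannot distinguish among those mechanisms. The flat controls show that the signal depends on target.

I would read this as a real optimum near 20 nucleotides for this site, with incomplete activation below it and less efficient target-triggered cleavage above it. Next, compare lengths from 18 to 24 nucleotides, then take the best two or three through a target dilution series in your intended sample matrix, including the closest non-target sequences. Unless a neighbouring length gives a better detection limit or better discrimination, build the assay around the 20-nucleotide guide.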